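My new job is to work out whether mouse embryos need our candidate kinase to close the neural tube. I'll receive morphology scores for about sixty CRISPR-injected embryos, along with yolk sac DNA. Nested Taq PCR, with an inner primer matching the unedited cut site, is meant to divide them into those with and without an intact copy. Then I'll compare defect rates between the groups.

The comparison depends on those bands. Small indels can amplify at 1.5 mM MgCl₂, which would put true knockouts in my intact group and blur any difference. In mice, 0.8–1.0 mM suppresses most indels near the cut. Hotter annealing may also suffice, but labs' results disagree, so I'll run both a fine magnesium series and a temperature gradient. I'll adopt conditions that repeatedly give nothing from a sequenced one-base mutant yet detect 1% wild type mixed into it. Then I'll genotype alongside those controls and sequence the negatives before assigning groups.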